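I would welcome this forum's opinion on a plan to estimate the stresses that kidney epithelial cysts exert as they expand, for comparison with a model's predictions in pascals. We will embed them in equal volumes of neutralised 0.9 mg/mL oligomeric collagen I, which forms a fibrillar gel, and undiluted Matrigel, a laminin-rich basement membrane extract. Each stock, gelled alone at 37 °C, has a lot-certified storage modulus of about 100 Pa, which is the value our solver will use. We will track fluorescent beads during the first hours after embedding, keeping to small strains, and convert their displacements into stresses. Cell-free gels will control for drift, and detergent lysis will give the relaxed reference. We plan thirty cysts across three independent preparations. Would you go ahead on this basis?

Let's follow a bead displacement through to a stress and see where it could go astray. Drift is covered by your cell-free gels. Collagen stiffens under strain and cells remodel it, but small strains and early imaging limit both. Lysis should release luminal pressure as well as cell tension, so the reference seems reasonable. Some creep is possible over hours, though I wouldn't stop the experiment for that.

That leaves the modulus, which multiplies every stress you report. It feels natural that mixing two 100 Pa materials should give 100 Pa, but are you mixing those materials? You are combining their liquid precursors, and each dilutes the other before any network exists. The cysts will sit in 0.45 mg/mL collagen and half-strength Matrigel, and neither certificate describes that.

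As a matter of general gel physics, the stiffness of protein networks often rises with the square of concentration or more steeply. Halving each would then leave about 25 Pa or less apiece, and perhaps 50 Pa or less if they simply add. From what I know of these particular materials, both are also getting towards the dilute end of forming a robust gel.

Could the networks reinforce each other enough to make up the difference? They might, since Matrigel can brace collagen fibrils, but it can also change how those fibrils assemble. My guess is a softer blend, though I am much surer that 100 Pa is unsupported than I am of the direction.

Would anything in your design reveal the error? The drift controls would look normal, and thirty cysts across three preparations could agree beautifully while sharing the same severalfold bias. Relative comparisons might survive, but you want to test a prediction in pascals.

So I would go ahead only after measuring the actual blend. Gel a cell-free aliquot of each preparation on a rheometer at 37 °C, with the same beads, medium fraction and setting time, and take its small-strain modulus at low frequency. Give the solver that value, and keep the imaging plan as it is.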